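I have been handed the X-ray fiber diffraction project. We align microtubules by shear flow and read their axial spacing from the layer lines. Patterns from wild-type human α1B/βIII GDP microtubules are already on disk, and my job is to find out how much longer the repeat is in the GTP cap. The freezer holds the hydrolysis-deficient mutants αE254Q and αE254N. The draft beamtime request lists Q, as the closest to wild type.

Diffraction will report whichever lattice I supply, so the sample matters most. Despite its small substitution, pure Q grows and nucleates too fast, curves, and would probably show half the expansion, about 0.8 Å instead of 1.7 Å. I will make it the minority, starting with 2 µM Q, 8 µM N and 1 mM GTP. Before beamtime, I will titrate 5–30% Q in seeded growth assays and choose the fraction matching wild-type plus-end speed. Then I will check nucleation, stiffness and protofilament number independently. My spacing will still describe a mimic.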